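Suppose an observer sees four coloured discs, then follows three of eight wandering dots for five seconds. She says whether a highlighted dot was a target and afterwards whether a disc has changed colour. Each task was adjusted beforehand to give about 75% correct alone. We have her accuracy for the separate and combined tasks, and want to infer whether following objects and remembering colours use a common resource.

Take a simple model with capacity 1, which either task alone uses fully. Combined, tracking receives a and memory receives 1 − a. Tracking's loss is f(1) − f(a), where f converts capacity into accuracy.

Placing tracking inside the memory delay can push a towards 1. That loss then vanishes despite complete sharing, and neither calibration nor answering tracking first prevents this.

We therefore need both tasks to claim capacity throughout. Present colours and target cues simultaneously, display both probes simultaneously, and only then request one randomly selected answer. Compare each accuracy with its single-task baseline on identical displays.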